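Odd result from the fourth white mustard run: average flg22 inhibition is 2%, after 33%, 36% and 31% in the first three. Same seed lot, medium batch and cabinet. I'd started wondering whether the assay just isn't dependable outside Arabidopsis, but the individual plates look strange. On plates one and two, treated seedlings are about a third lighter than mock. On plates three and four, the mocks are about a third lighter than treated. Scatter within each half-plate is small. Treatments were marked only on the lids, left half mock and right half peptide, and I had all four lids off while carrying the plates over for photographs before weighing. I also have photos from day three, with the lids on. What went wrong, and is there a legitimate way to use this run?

Plates three and four almost certainly ended up rotated 180° relative to their lids, swapping the labels. Two plates at a third inhibition and two exactly reversed average out to about zero, whereas an unreliable assay would give weak or scattered effects.

You can use the run if you can recover the orientation independently of the weights:

1. Compare the day three photos with the harvest photos for all four plates. Look for features unrelated to treatment, such as moulded lettering, scratches, bubbles or gaps in the seedling layout. Don't use seedling size.
2. Have a colleague who hasn't seen the weights do the matching, and check that you can link each weight to its photographed half.
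3. If the match is unambiguous, correct the labels, keep the original data, and report the correction with its evidence.
4. If it isn't, exclude the whole run for lost treatment identity and repeat it. Flipping plates because the numbers fit is circular, and keeping only one and two is selective, since all four lids were off.

Either way, your first three runs show that the assay works well in white mustard. From now on, label the bases, draw a line down one side of both lid and base, and keep that mark visible in every photo.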